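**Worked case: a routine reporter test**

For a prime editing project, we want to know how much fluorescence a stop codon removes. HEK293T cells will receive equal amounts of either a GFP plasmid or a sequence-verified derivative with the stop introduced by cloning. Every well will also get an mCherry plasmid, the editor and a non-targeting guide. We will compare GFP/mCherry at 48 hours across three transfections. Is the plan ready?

Attributing a signal to one feature is risky when something else changes with it. Calcium, for example, can seem to regulate a transporter when it is probably just stabilizing the surrounding membrane. In prime editing, the extra change is the arrival of a nickase at the reporter, which can reduce protein without an edit or a fall in mRNA. Efficiency measurements therefore need sequencing and a control lacking reverse transcriptase.

That effect requires a guide that takes the nickase to the gene. Neither group has one here, and the stop codon is already in the DNA. The plasmids differ only in the feature under test, so the plan is ready. Subtract cellular autofluorescence, calculate GFP/mCherry, and express the stop construct as a percentage of its parent in each transfection.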